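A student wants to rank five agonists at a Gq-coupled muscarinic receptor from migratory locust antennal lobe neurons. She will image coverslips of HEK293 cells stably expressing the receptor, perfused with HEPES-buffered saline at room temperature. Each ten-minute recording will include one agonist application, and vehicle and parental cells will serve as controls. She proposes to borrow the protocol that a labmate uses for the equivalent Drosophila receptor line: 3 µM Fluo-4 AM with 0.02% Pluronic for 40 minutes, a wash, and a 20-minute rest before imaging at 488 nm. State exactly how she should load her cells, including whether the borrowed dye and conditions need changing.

The dye is going into HEK293 cells in both protocols, so uptake, ester cleavage and retention should be much the same whichever insect supplied the receptor. What could matter is whether something in the loading mixture interferes with a muscarinic response.

Pluronic is a surfactant and DMSO can disturb membranes, but 0.02% Pluronic and a few tenths of a percent DMSO are mild, and both are washed out before agonist arrives. Ester cleavage releases formaldehyde and acetate, although HEK293 cells normally tolerate this dose well. Fluo-4 also buffers calcium and can saturate, which could compress differences between strong responses. However, 3 µM is a modest load, shared by all five agonists, and nothing here suggests unusually large signals.

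Dye export might tempt her to add probenecid, but ten minutes at room temperature should allow little loss, and perfusion removes whatever escapes. I see no reason to introduce another active drug. A single application avoids desensitization from earlier doses, while vehicle reveals flow artifacts. HEK293 cells can respond through their own muscarinic receptors, but her parental controls, given the same agonists and concentrations, will show that contribution.

I am fairly confident that the borrowed protocol will work unchanged. She should load the coverslips with 3 µM Fluo-4 AM and 0.02% Pluronic in HEPES-buffered saline for 40 minutes in the dark, at her labmate's loading temperature, or room temperature if none is specified. She should then wash, rest them for 20 minutes in dye-free saline, and image at 488 nm.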